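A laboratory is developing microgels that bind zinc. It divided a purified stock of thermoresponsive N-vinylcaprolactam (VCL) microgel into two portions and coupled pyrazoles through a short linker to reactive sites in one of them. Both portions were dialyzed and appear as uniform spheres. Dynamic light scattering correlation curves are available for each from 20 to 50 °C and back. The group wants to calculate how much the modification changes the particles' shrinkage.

Scattered light fluctuates at a rate set by particle diffusion, so a microgel that expels water reveals its contraction by moving faster than temperature and viscosity alone would explain.

Attributing that contraction to poly(VCL) presumes that the particles contain it. This is doubtful when a fast-reacting, short-spacer pyrazole methacrylamide is polymerized in batch with VCL, since uniform particles can then form with hardly any VCL inside. In this laboratory, however, the pyrazoles were attached to a finished, responsive network. No pyrazole monomer was present while it grew, so the ordinary calculation can go ahead.

1. The optics determine the distance over which motion is detected. Calculate the scattering vector q = (4πn/λ)sin(θ/2), using the solvent's refractive index n, the vacuum wavelength λ and the scattering angle θ.
2. Brownian motion erases the intensity correlation over a delay t. For a dilute sample with a narrow size distribution, fit g₂(t) − 1 = β exp(−2Γt), where β is an instrumental factor and Γ is the decay rate.
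3. Diffusion gives Γ = Dq², so the diffusion coefficient is D = Γ/q².
4. Balancing thermal motion against drag on a sphere gives the hydrodynamic radius R = kT/(6πηD). Here k is Boltzmann's constant, T is absolute temperature and η is viscosity. Use the viscosity at each temperature, because that of water nearly halves over this interval.
5. Volume scales with the cube of radius. For each portion, calculate S = [R(20 °C)/R(50 °C)]³, and locate the transition where R falls most steeply.
6. Check that cooling restores the radius. Set aside readings where size and polydispersity rise together, since these probably describe aggregates.

Finally, divide S for the modified portion by S for the untreated one. A value below one, beyond the scatter of repeat measurements, means that the modification has reduced the network's relative shrinkage.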